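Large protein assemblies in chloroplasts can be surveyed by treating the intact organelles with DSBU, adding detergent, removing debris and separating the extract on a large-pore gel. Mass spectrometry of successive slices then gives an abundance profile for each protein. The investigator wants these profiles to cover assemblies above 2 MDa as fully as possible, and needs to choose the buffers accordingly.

An assembly's signal scales roughly as abundance × fraction extracted × fraction remaining together. Mild detergents protect the last factor. Prior cross-linking supports that factor covalently but shrinks the middle one: digitonin now releases little, and dodecyl maltoside little above 2 MDa.

It follows that extraction deserves priority. After about 1 mM DSBU, solubilize with 1% SDS. Because SDS also confers charge, omit Coomassie and run the large-pore gel with 0.1% SDS in the cathode buffer. This reasoning concerns recovery alone, so masses remain apparent and native structure remains unproven.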